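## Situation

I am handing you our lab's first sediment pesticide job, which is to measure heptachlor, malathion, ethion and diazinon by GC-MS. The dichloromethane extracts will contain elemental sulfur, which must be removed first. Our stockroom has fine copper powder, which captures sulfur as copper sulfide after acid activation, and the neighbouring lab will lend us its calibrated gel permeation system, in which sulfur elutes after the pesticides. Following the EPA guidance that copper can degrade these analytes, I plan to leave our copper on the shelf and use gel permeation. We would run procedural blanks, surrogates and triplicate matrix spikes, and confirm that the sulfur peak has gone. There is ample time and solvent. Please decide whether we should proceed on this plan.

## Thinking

Your choice turns on whether copper would really harm these compounds and whether gel permeation would introduce a worse problem of its own.

Copper is quicker, so I first asked whether the warning might be overcautious for your list. Malathion, ethion and diazinon all contain sulfur bonded to phosphorus, which gives a reactive copper surface a plausible point of attack, and I know heptachlor as an organochlorine that can suffer losses during sulfur cleanup. Fine, acid-activated powder offers plenty of such surface. Brief contact might spare some of them, but you would have to establish that, and with ample time and solvent you would gain little by trying.

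Gel permeation separates without a reactive reagent, and dichloromethane is a usual solvent for it. It could fail if sulfur overlapped the pesticides, but you say that sulfur elutes later on this calibrated system. An unusually rich extract might tail or overload the column, but your check for the sulfur peak would reveal any that reached the collected fraction.

The other end of the collection window deserves a thought, because the bulkier organophosphates can elute early, near the discarded lipids. There is also a large fraction to evaporate, which could cost you some heptachlor or diazinon. Both would appear as poor recovery in your triplicate matrix spikes, which test the actual analytes through the procedure, while the surrogates track losses in individual samples. Neither calls for an extra experiment.

Finally, a borrowed instrument could carry residues from the neighbouring lab's work. Your procedural blanks pass through that same instrument, so they already address this. Remaining sediment material could also change the GC response to the organophosphates, but that is a possibility with either cleanup, and a substantial effect should show in the spikes.

I find no likely failure that your plan would leave unnoticed, and I am confident that it is the right choice. Proceed with gel permeation and the controls you have listed, and leave the copper on the shelf.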